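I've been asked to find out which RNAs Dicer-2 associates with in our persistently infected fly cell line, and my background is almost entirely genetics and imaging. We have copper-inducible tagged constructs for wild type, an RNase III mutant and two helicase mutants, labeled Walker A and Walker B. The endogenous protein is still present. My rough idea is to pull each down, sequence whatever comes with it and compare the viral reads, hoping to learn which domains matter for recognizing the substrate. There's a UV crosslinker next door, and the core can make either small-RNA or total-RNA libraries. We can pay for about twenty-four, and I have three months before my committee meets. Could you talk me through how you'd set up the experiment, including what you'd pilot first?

I'd use UV-crosslinked IPs and stranded total-RNA libraries, since small RNAs mostly report products. Four constructs in triplicate, each with IP and input, make twenty-four. Inputs matter because mutants may change viral load. Deplete rRNA from inputs only, so IPs can reveal ribosome binding.

- Spend the first month titrating copper (try 50 to 500 µM) to matched, near-endogenous expression. Test UTR-directed knockdown of endogenous Dicer-2, which competes for substrate.
- Pilot native versus UV IPs by viral and rRNA RT-qPCR against untagged cells. Duplex RNA crosslinks poorly, so fall back on 0.1% formaldehyde.
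- Submit by week seven, asking the core to denature duplexes before reverse transcription.

Compare enrichment on both viral strands. Walker A mutations typically impair ATP binding, whereas Walker B and RNase III mutants may trap RNA, so more reads needn't mean better recognition. Conversely, Walker B might stick on abundant host RNA and miss viral RNA it can still recognize. That's uncertain for Dicer-2, so use a spike-in to compare host and viral RNA per recovered protein.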